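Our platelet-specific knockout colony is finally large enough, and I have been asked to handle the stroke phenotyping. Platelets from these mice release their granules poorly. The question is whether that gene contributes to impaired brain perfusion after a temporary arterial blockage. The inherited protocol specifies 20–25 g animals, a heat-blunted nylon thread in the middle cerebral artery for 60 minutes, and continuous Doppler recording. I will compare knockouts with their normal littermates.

What would protection look like here? The normal littermates would have to reperfuse badly, for a reason involving platelets. With an uncoated thread they may regain upward of four-fifths of their flow, and I could wrongly dismiss the gene.

Unless our controls already have a reproducible thrombotic deficit, I should put platelet-activating collagen on the thread. That may bring their recovery down to 30–40%. Once the threads are blunted, marked and disinfected, I will give them repeated dips in 1 mg/ml fibrillar collagen from the aggregometry supplier and dry them in air. Dividing a batch's dry weight gain by its count should give about 5 µg. Both genotypes will get the same batch and no heparin.

This model is only lightly tested, and brain thrombi have not been shown directly. I will therefore try coated and uncoated threads of equal diameter in normal littermates first, confirming occlusion below 20% of baseline and following reflow for an hour. If the deficit holds, I can compare genotypes, keeping poor reperfusers in and checking injury at 48 hours.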